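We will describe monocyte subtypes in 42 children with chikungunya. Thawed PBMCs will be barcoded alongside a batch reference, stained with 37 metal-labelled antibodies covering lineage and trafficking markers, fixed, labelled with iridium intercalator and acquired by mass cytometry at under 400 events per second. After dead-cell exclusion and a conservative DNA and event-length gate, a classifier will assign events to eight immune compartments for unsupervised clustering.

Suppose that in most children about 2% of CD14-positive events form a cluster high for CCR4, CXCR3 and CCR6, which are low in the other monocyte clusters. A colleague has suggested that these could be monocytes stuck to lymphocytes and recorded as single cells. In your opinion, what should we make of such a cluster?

A mass cytometer records the metal in each ion cloud, so an attached lymphocyte could lend its receptors to a monocyte. Slow acquisition reduces chance coincidences but does not separate attached cells, and barcodes cannot expose pairs from the same sample. The colleague's mechanism is therefore possible.

Such a pair, however, contains two nuclei and should give roughly twice the iridium signal, which a conservative DNA gate largely excludes even when event length looks normal. Survivors would also carry CD3 or CD19 at lymphocyte levels, making them conspicuous in this panel and liable to be classified elsewhere. Moreover, only a minority of lymphocytes are high for all three receptors. If no such monocytes existed, conjugates should produce assorted T-cell and B-cell patterns with high DNA. Reaching 2% with this one pattern would require either many more doublets escaping the gate or very selective pairing, and neither is likely in most children.

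Nonspecific antibody binding could also brighten a single monocyte. That would tend to raise many unrelated channels, however, and ordinary Fc binding would affect monocytes broadly. It fits poorly with a small cluster distinguished by these three receptors.

The cluster is most likely a real minority of single monocytes staining for CCR4, CXCR3 and CCR6, with doublets contributing little. The existing data can confirm this by showing DNA and event length like those of other monocytes, with CD3, CD19 and unrelated markers at background. It can then be reported as a phenotypic subset, without implying a separate lineage or function.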